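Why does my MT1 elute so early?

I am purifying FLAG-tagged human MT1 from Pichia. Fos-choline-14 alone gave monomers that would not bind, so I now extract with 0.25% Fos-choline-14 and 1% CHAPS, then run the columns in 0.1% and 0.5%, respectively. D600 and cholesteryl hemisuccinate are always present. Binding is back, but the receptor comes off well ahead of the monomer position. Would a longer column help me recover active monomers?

Early peaks like yours arise when CHAPS dominates the mixture, leaving receptors in oligomers that can still bind. A longer column cannot break them apart. Cut CHAPS to 0.1% throughout, keeping Fos-choline-14 at 0.25% for extraction and 0.1% afterwards, so it always at least matches CHAPS by weight. Fos-choline-14 forms the micelles, so CHAPS protects binding without reaching its own critical micelle concentration of around 0.5%. Whether ratio or absolute concentration matters more is unsettled, so recheck the profile and assay the monomer fractions themselves.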